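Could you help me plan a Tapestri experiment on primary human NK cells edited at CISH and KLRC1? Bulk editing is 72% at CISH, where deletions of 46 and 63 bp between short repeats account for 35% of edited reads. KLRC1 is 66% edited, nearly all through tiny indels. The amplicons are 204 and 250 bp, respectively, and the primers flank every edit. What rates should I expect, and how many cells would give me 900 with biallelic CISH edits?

Plan for about 47% reported editing at CISH and 66% at KLRC1. Flanking primers are not enough to ensure detection, because this assay can substantially undercount long deletions in short amplicons. The suspected cause is poor recovery of shortened products, which then fail typical filters of ten reads and a 20% allele fraction.

1. Start from the bulk edited fraction, E, and the share of edits deleting more than about 40 bp, L. For CISH, these are 0.72 and 0.35. KLRC1 has almost no long deletions and needs no discount.

2. Work out the product sizes. Your CISH deletions leave 158 and 141 bp. Panels normally span about 190 to 295 bp, and I would distrust products below roughly 170 bp. If you can, test a longer design whose reads still cover the cut.

3. Build your budget on E × (1 − L), which is 0.72 × 0.65, or 47%. This is the key decision, and it assumes that missed alleles are called unedited. If they are excluded, the rate becomes E × (1 − L) / (1 − E × L), or 63%. Use the lower value until the amplicon is validated. Neither number means that your cells are less edited.

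4. Put one batch through both assays, and compare allele-level rates and indel-length histograms at each target. A gap limited to long deletions suggests assay bias. Examine raw junction reads, depth per cell, and uncalled cells. Scarce junction reads suggest library loss, whereas plentiful reads without calls suggest a calling problem. Good performance on clones with other edits does not settle this.

5. Divide 900 by the pilot's biallelic fraction and genotyping rate. If those were 0.25 and 0.80, you would need 4,500 recovered cells. Interpret CISH zygosity carefully, since a missing allele changes the call.

The evidence behind this advice is limited. Amplicon length has not been disentangled from library preparation or software, longer amplicons are an untested fix, and bulk PCR is imperfect too. If your pilot recovers both deletions at their bulk frequencies, plan on 72% instead.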